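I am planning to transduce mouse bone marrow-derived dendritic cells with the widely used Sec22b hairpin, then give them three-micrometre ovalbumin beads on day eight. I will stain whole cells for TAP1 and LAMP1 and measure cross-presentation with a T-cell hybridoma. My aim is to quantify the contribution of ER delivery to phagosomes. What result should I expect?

Your calculation assumes that everything except the targeted process survives the intervention. Biological parts are often shared, and whatever else is lost gets added to the target's account. People who delete a flexible loop from a DNA polymerase meet this when the cut includes one DNA-contacting hinge residue. They attribute to the whole loop an effect of that residue.

I would expect lower presentation with unchanged TAP1 and LAMP1, tempting you to assign the whole decrease to ER delivery. That could be an overestimate, by an unknown amount. This hairpin can nearly wipe out storage endosomes marked by the aminopeptidase IRAP and syntaxin 6, possibly by misrouting IRAP, and neither of your stains reports them. IRAP loss on its own brings phagosome maturation forward and reduces cross-presentation.

Add both markers and Sec22b to your panel. Take unsaturated stacks of ten or more planes under matched settings, and graph each marker against Sec22b per cell. Expect strong positive correlations. If you find them, measure delivery directly through phagosomal TAP, ideally beside IRAP-knockout cells. Because this hairpin reportedly has off-target effects, also check whether resistant Sec22b restores both endosomes and presentation.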